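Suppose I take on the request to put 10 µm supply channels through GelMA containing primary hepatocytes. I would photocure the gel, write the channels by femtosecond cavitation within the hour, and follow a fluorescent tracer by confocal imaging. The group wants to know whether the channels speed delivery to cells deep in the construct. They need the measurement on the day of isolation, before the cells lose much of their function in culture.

The usual routine is to cure and write in one sitting, and its weakness is the assumption that a new gel will hold a lumen. In 4 mg/ml rat-tail collagen I, that assumption fails: cell-sized channels close on bubble collapse in freshly set gel, yet persist when written a day later. Whether GelMA needs any such wait is unknown.

If a day were harmless, I would just take it. Here it would cost us the measurement window, so a pilot should come before the real isolation.

I will prepare matching constructs a day apart, keep them hydrated, and write identical lines at gel ages of one hour and 24 hours, holding dose and depth constant. I will examine both sets at the same interval after writing, once the bubbles have disappeared, using confocal reflectance and perfusion with roughly 0.5 µm fluorescent beads.

If the one-hour lines reliably remain open and carry beads, I will keep the same-day schedule. If only the older gel works, I will replan the assay around day-old constructs. If neither works, I will recalibrate the dose and repeat.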